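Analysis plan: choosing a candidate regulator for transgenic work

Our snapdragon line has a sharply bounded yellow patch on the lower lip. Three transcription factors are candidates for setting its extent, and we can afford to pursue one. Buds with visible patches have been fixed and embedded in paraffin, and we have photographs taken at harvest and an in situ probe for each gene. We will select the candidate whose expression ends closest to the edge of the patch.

Every section will be photographed unstained, under brightfield, before its wax is removed. Yellow aurone can survive embedding in snapdragon and disappear only during dewaxing and later processing. Capturing it gives each probe a pigment boundary in the very cells hybridized. Harvest photographs would require matching a curved lip to a shrunken slice, with errors that could reorder the candidates.

We will first inspect a trial section, since retention has only been observed qualitatively. Images will use fixed exposure and white balance, include veins, and be checked before dewaxing. After signal development, we will photograph the same fields and align them by anatomy alone. Pigment and expression edges will be marked independently, and the intervening epidermal cells counted in several flowers. Sense probes will check for residual colour resembling signal.

Landmarks withheld from alignment will estimate its error, and candidates separated by less will be tied. Rankings that depend on a few cells will require checking pigment position against fresh tissue. Because pigment can outlast transcripts, a mismatch alone will not eliminate a gene. If sections lack clear colour, we will use landmarks in the harvest photographs.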